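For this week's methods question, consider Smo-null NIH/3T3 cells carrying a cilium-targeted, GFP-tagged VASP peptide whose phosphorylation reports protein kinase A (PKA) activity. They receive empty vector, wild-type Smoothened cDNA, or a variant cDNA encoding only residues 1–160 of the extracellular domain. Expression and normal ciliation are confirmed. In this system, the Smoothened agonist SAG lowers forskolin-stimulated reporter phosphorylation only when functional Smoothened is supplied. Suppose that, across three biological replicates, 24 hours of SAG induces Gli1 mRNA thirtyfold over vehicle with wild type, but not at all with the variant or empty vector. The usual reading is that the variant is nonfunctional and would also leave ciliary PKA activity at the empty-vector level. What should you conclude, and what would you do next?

Gli1 transcription lies several steps downstream of PKA, so a flat Gli1 response does not always mean unchanged kinase activity. A Smoothened variant could inhibit ciliary PKA too weakly or too briefly to induce transcription at 24 hours, although results differ between laboratories on whether variants separate the two readouts in this way. The question is whether this particular protein could be such a variant.

Residues 1–160 comprise the signal peptide and part of the cysteine-rich extracellular domain. From the known architecture of Smoothened, SAG binds within the seven-transmembrane bundle, while the routes to PKA inhibition, including direct binding of the catalytic subunit and G protein coupling, require the cytoplasmic tail or loops. The fragment has none of these. It should be secreted or retained in the secretory pathway, across a membrane from both PKA and the reporter peptide. It therefore has no evident means of sensing SAG or passing on even a weak signal.

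An indirect action is conceivable, since a soluble fragment might bind sterols or interfere with a full-length receptor. However, these cells have no endogenous Smoothened to influence, and the reporter is already known to respond to SAG only when functional Smoothened is supplied. That observation also argues against SAG lowering the signal through some other target. Misfolding could stress the cells, but normal ciliation gives no hint of a relevant disturbance, and such stress would not constitute Smoothened signalling.

The reporter is itself a PKA substrate carried into the cilium, so it could compete with natural substrates or disturb trafficking. Yet it is present in every group, and wild type induces Gli1 thirtyfold in its presence. That result also shows that the SAG and downstream pathway work, while confirmed expression excludes a failed delivery of the variant.

None of the alternatives survives, and the usual reading can be accepted with high confidence. The variant is nonfunctional for SAG-driven signalling, and ciliary PKA activity should match empty vector. The latter should be recorded as a prediction, since it was not measured, but a reporter experiment is very unlikely to change any decision. The next step is to log the variant as inactive and move on.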